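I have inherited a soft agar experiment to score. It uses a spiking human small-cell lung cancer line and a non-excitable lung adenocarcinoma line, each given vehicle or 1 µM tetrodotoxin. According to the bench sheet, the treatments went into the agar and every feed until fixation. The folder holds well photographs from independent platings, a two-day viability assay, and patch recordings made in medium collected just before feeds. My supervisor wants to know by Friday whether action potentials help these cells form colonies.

Before counting, I need to know what state the cells were in while the colonies grew. Excitable cells that are silenced for a day and then washed can overshoot, so a well labelled as blocked may really contain stimulated cells. That problem requires a release from inhibition before or during growth. Here the toxin was in the agar and in every feed through to fixation. The cells were never released, and the ordinary comparison with vehicle answers the question.

1. I will read the recordings to confirm that the medium still suppressed spikes at the end of a feeding interval, as I would check the potency of any drug.
2. I will have the photographs coded, choose one minimum colony size and count every well without knowing its treatment.
3. I will divide colonies by cells seeded to get the colony-forming efficiency, then average the replicate wells within each plating.
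4. For each line and plating, I will divide the treated efficiency by the vehicle efficiency. I will report that ratio with a confidence interval, using independent platings as the replicates.
5. I will check the adenocarcinoma ratio, which should be close to one. A similar drop in both lines would point to something other than firing, such as a problem with the stock.
6. I will report viability separately. Unchanged viability at two days would not contradict a loss of colonies, which develops much more slowly.

If spikes were suppressed and colonies fell only in the excitable line, I will write that firing promotes colony formation in that line. If the counts are similar, I will say how large an effect the interval still allows. Either statement applies to growth in culture. These plates need no extra arms or recovery time course, so I can start scoring today.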